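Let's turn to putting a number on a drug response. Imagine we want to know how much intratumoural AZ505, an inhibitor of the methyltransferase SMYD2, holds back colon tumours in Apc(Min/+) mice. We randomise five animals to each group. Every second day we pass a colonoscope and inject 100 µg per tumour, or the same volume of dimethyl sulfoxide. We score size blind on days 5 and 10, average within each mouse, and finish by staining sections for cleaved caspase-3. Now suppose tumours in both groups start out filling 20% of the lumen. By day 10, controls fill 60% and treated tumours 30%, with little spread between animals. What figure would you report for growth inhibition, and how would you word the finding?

Let's check what cancels between our groups. Both receive the same endoscopy, punctures and DMSO, so injury and solvent effects are shared. Lumen filling varies with inflation and viewing angle, but those would need to differ systematically to turn 60% into 30%, which is unlikely with consistent technique and blind scoring. The starting size does not cancel in a simple endpoint ratio, so we subtract it. Controls gain 40 percentage points and treated tumours gain 10, giving 1 − 10/40, or 75%.

Could AZ505 be acting on other proteins? Putting 100 µg into roughly 10–100 µL gives a nominal millimolar concentration, so that is credible. It limits what we can say about SMYD2, but leaves the measured effect of the compound intact. Cleaved caspase-3 could support apoptosis without identifying the target.

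We would report 75% growth inhibition, with a confidence interval calculated from the mice: “Intratumoural AZ505 reduced the increase in endoscopic lumen occupancy over ten days by 75% relative to vehicle (20% to 30% versus 20% to 60%; five mice per group).” Final occupancy was 50% lower, which is a different measure. We are describing slowed growth on an endoscopic scale, with no regression, and attributing it to SMYD2 would need genetic support.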